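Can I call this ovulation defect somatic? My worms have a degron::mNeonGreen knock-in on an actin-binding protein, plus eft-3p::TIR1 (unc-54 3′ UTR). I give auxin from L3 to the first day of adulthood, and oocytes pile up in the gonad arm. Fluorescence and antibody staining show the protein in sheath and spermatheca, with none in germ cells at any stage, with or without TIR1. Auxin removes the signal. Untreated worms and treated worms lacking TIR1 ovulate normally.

Yes, you can. The time to hesitate is when a target also resides in germ cells, because eft-3p::TIR1 can degrade it there and make a germline requirement look somatic. Labs differ on how much this happens, so check germ cell levels whenever you tag such a protein. Yours is absent from those cells throughout treatment, leaving nothing there to degrade. Your controls already tie the defect to depletion. Compare ovulation rates between treated animals and controls as usual, and report that the protein is needed in the soma for normal ovulation.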